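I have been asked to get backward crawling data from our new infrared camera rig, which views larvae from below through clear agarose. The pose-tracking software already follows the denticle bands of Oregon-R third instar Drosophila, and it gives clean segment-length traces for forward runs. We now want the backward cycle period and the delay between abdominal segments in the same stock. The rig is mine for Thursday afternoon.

Can I just leave the camera running? Larvae on agarose back up less than 1% of the time, seldom for more than two waves, and better tracking cannot supply missing cycles. A poke is over too quickly. I need a stimulus that travels with the animal.

I will tie a single filament of dental floss around the thorax and leave it on, which should give bouts of 3–10 backward waves. An overhand loop goes ahead of the first abdominal denticle band, tight enough to indent without cutting. Tightness and success rate are undocumented, so I will practice before Thursday.

After 30 seconds of settling, I will record 1–2 minutes at 30 frames per second and keep straight bouts of three or more waves. A7's dominant frequency f gives the period, 1/f. For segments significantly coherent with A7, unwrapped phase in degrees divided by 360f gives a delay to regress on segment number.

I will label the files as constriction-induced and drop the thoracic tracking points, since the tie distorts that region.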